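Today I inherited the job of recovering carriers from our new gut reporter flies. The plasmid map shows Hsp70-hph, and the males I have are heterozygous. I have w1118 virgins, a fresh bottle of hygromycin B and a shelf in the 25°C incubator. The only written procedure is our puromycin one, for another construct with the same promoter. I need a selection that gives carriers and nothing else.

The obvious move is to swap drugs and keep everything at 25°C, but that trusts leaky Hsp70 expression to protect a different marker. What suffices for puromycin can fail for hygromycin. I could lose the carriers, lower the dose in response, and end up collecting escapers.

So I will book the water bath. With three pairs per vial on day 0, I will give 30 minutes at 37°C on days 1, 3, 5 and 7. Submerging the vials only three-quarters should heat the larvae while helping the parents survive. The parents come out after the last shock, and I count until day 21.

As far as I know, the hph requirement rests on one insertion site, and this schedule is not a proven optimum. I will therefore run heated and unheated dose series, including vehicle, on both my cross and w1118, with four vials each. I will divide each drug count by the vehicle count from the same heat treatment. I want the lowest dose giving no w1118 and about 50% for the cross, with PCR confirming every survivor.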